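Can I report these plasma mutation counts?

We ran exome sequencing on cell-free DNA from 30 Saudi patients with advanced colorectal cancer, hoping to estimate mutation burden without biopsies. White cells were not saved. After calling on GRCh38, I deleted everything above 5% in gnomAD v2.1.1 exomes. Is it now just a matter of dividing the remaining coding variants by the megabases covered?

That number would count inherited variants as tumor mutations, potentially including very common ones your release simply lacks. Unlisted does not mean rare. Reannotate normalized calls, preserving blanks, and delete anything above 5% in any current ancestry-matched exome, genome or Saudi database. Upgrading gnomAD could delete tens of percent more, though the size is uncertain for plasma and this ancestry. Check both releases on your original calls with 100 × (new removed − old removed) / old removed. Rarer inherited variants will still inflate the burden, so seek matched normal DNA before calling it somatic.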